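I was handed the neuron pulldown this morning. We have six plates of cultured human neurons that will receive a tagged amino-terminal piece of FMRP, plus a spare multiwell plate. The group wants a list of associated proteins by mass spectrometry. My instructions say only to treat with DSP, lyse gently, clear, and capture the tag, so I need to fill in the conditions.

My beads will only see what survives clearing. FMRP sits in big RNA-protein assemblies, and the customary 0.5–1 mM DSP can make most of this fragment insoluble. I'll pencil in 10 µM, up to a hundredfold less, for 30 minutes at room temperature.

That number hasn't been widely tested, so the spare wells get 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Merely halving the usual dose a few times would miss this range. I'll blot pellets beside supernatants and take the last dose before the bait shifts.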